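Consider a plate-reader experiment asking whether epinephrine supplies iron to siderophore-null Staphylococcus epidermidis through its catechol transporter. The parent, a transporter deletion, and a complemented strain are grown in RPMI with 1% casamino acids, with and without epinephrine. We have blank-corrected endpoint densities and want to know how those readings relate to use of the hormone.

As a simple model, let density be the smaller of two quantities: the ceiling K set by other nutrients, and yield Y times accessible iron.

Let b be iron available without the transporter and e be iron delivered by epinephrine. We expect the untreated parent to reach Yb and the treated parent Y(b + e).

However, casamino acids can contain catechol-like carriers that deliver a further amount, h, through the same transporter. Therefore:

Parent gain = min[K, Y(b + h + e)] − min[K, Y(b + h)].

The mutant stays near Yb. When h is large, the untreated parent reaches K, its gain vanishes, and the mutant looks unfit. Subtraction cannot recover the signal, so we must reduce h.

Since h is unknown for any given lot, test for it. Grow washed strains without epinephrine, with and without casamino acids, each with and without 20 µM FeCl₃. Excess iron raises b and should close a gap caused by h. Complementation should also close it.

Then use plain RPMI, or separately validated purified amino acids, and recalculate the gains. Transport predicts a gain that falls with deletion and recovers with complementation.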